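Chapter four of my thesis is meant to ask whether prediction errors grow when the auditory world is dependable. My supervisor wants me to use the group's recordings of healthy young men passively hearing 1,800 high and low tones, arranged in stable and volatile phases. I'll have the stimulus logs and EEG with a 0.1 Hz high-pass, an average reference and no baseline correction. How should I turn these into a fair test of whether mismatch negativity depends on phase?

My argument rests on a difference between two difference waves, so I need labels suited to that. My instinct is to copy the convention of deviants after at least five identical tones, with each run's sixth tone as the standard. But with this preprocessing, that choice sometimes misses the larger stable-phase response once tests are corrected over sensors and times. The overall mismatch negativity would still look strong, and I could talk myself into writing a chapter around a misleading null.

Why would it miss? Probably noise, from slow drift left in the data and from having so few trials. I'd have roughly 120 deviants per recording before even separating the phases. A two-repetition minimum with matched standards detects the effect on the same preprocessed data, so I can leave the filter and reference alone.

First, I'll go through each log and note, for every tone, the length of the identical run just before it. Anything with a count below two drops out.

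Second, I'll call the remaining pitch changes deviants and the remaining repeats possible standards. In low, low, high, the last tone is a deviant with a count of two. In low, low, low, the last tone is a possible standard with the same count. Longer runs qualify as well.

Third, I'll tally deviants at each count and draw exactly that many standards with that count. Throwing away good standards feels wasteful, but the benefit isn't established if I keep them all.

Fourth, I'll average by participant, phase and tone type, subtract standards from deviants, and run the corrected stable-versus-volatile test. I expect the difference at around 200 ms.

The methods section must acknowledge that a change after two tones is a less specific kind of deviance than a change after five. I accept that cost, and I'm sending this specification to my supervisor before plotting anything.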